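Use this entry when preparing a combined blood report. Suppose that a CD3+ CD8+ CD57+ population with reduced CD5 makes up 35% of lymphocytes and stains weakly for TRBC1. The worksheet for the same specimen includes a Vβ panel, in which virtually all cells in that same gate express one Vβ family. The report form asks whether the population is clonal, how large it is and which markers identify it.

Report the population as clonal, without further testing. Weak TRBC1 staining misleads when dimness itself is used to infer a clone or its isoform. Here, Vβ restriction establishes clonality in the same cells, and no isoform is requested.

1. Cite the Vβ result, because it is the basis of the conclusion.
2. List the gating markers and describe TRBC1 simply as dim, so that colleagues can recognise the population later.
3. Enter the size as 35% of lymphocytes, which the clinician needs for interpretation, and release the report.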